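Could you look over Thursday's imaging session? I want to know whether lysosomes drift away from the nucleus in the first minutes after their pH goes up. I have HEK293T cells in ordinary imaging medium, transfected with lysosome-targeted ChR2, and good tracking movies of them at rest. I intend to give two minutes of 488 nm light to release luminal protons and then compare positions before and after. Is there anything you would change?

Replace ChR2 with the lysosome-targeted chloride pump NpHR3.0, and stimulate at 594 nm. Your cells have working V-ATPase, so ChR2 would be expected to acidify their lysosomes. Its proton permeability produces alkalinisation only when that pump is inhibited.

Coexpress lysosomal pHluorin, image it with dim 488 nm light, and divide background-subtracted fluorescence by its starting value. Analyse movement only after seeing this ratio climb over one to three minutes while illuminated cells lacking the opsin stay level. Supporting data are sparse, so make that check part of Thursday's session.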